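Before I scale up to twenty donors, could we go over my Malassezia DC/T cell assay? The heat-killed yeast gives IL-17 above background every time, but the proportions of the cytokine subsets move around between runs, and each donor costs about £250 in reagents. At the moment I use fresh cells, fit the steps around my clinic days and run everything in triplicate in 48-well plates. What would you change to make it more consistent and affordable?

I'd fix the timing first. Your IL-17 response shows that the assay works, but DC age, length of yeast exposure and harvest day all affect subset proportions. DCs take many hours to activate TGF-β after dectin-1 stimulation, so adding T cells early can favour IL-17/IFN-γ double producers. Choose one schedule that always misses clinic. For example, start monocytes on Thursday, add yeast the following Wednesday, add T cells 48 hours later and read out on a fixed day.

Freezing cells makes that practical. Bank CD14+ monocytes and T cells from one bleed, rest thawed T cells overnight, and compare fresh with frozen in two or three donors. If monocytes recover poorly, use them fresh on a fixed weekday and freeze only the T cells.

The yeast is the next likeliest source of drift. Prepare enough for the whole study from one culture, wash off the lipid-rich medium, disperse clumps, count, heat-kill and freeze single-use aliquots. Keep the yeast-to-DC ratio constant and reserve single lots of serum and cytokines. Standardise the readout too, with five hours of PMA/ionomycin plus brefeldin A and one gating template.

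To save money, move to 96-well round-bottom plates, starting with 10,000 DCs and 50,000 to 100,000 T cells in 200 µL. That should roughly halve culture reagents, though you should check it alongside your 48-well format because cell contact changes. Beads and antibodies are probably bigger costs, so separate only the cells you need and titrate the panel.

Donors are your real replicates, so once wells agree, use duplicates or pool the triplicates into one stain. Aim for at least 500 to 1,000 IL-17+ events, adding wells if necessary. With only 100, a subset at 30% can move about nine points either way by chance, so check your old files for this.

Before committing to twenty, run the same two frozen donors on three occasions. Malassezia also engages other receptors, so compare 3, 24 and 48 hours of DC priming in one run to see how much it matters. If each donor repeats well, go ahead in batches of four or five, including unstimulated DCs for everyone and a frozen reference donor each time. Spread any comparison groups across batches.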